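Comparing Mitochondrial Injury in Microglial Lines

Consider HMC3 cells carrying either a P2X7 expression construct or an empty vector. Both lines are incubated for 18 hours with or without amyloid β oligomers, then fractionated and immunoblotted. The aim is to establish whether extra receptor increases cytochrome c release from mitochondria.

Compare the lines by percentage mitochondrial loss, 100 × (1 − m_treated/m_untreated), using each line's own control. Here m is mitochondrial cytochrome c divided by a mitochondrial marker unaffected by treatment.

Cytosolic readings can conceal or invert the difference, because P2X7 appears to favor export of released protein in microvesicles. As evidence remains limited, examine the vesicles even when LDH leakage is minimal. Centrifuge the medium at 800 × g, recentrifuge its supernatant at 10,000 × g, and blot that pellet for cytochrome c. Describe loss unexplained by cytosolic and vesicular gains as net depletion.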